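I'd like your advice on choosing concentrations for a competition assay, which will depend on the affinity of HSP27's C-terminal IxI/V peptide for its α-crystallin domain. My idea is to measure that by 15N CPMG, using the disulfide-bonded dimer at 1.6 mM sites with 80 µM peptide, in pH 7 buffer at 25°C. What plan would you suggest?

The natural first move is to fit one R2 to both states. With this complex, expect excellent curves, correct shift differences and a Kd about ten times too large, so you would add far too much peptide to your assay.

Titrate by HSQC until roughly 95% of sites are filled, and compare affinities. If they diverge and groove peaks are still faint, recheck your stocks, then refit with bound R2 free and the bound fraction held near 0.08/(1.6 + titration Kd in mM). Design the assay around the titration value.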